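Tetanus toxin light chain is used to block a fly neuron's synaptic release, so that we can ask whether release shapes its branches. An inactivated version supplies the comparison. But that version can nudge branching the same way, possibly through leftover activity, and obscure a subtle effect. Any yardstick that follows the treatment will do this. Now try a bacterial problem.

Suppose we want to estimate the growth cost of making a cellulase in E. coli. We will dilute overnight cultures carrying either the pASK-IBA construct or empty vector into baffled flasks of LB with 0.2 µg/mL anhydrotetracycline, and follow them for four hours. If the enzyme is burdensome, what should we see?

Notice that our baseline is itself manipulated, so whatever growth it loses comes off our answer. The cellulase corresponds to the active chain, and the induced empty vector to the inactivated one. And indeed, anhydrotetracycline given from the start can slow empty-vector cells while sparing plasmid-free ones. We don't know why. Expect a gap that may be too small, or missing altogether.

So wait until OD600 0.5, where induction can leave the control alone and still expose real inhibition. Divide each culture between inducer and solvent. Check that the two empty-vector curves agree in your host, and then compare the doublings each strain loses in two hours.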